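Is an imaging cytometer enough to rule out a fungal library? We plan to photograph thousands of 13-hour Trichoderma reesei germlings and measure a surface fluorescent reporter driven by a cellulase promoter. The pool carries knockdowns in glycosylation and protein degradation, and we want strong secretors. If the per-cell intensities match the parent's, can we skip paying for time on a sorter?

Don't rule it out yet. Such a library can look like its parent at 13 hours despite containing hypersecretors, and a camera samples that same early stage. Induce the pool and a marker-matched parent on cellulose for 72 hours, digest the walls, and image the protoplasts. They can remain fluorescent and reveal a brighter subpopulation. Sorting those is a workable way to recover improved clones, though it isn't proven better than random picking. If that subpopulation appears, book the sorter and confirm each hit's secretion in flasks against the matched parent.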